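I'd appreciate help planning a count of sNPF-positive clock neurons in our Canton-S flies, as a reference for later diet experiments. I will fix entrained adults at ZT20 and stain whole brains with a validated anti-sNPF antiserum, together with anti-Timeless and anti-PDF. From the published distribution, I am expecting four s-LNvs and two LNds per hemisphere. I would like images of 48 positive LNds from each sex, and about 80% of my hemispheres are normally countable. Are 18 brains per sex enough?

Yes, 18 per sex is a reasonable allocation. Published peptide counts become misleading when they are used to predict what a GAL4 driver will label. A driver may capture only part of a gene's regulation, and sNPF-GAL4 can leave these very neurons undetectable. You are staining the peptide itself, with no driver involved, so the published distribution is the right starting point.

1. Calculate the number of brains as k/(2rf), where k is the number of cells wanted, r is positives per hemisphere and f is the countable fraction. For your LNds, that is 48/(2 × 2 × 0.8) = 15 brains per sex. Eighteen leaves three spare and should also supply over a hundred s-LNvs.

2. Collect age-matched males and females at ZT20 as planned. Keep them dark until fixation, since light triggers Timeless degradation.

3. Stain both sexes in parallel under the conditions established for your antiserum. Use primaries from different host species and cross-adsorbed secondaries, and include your usual control without primary antibody. The mushroom bodies provide a convenient positive control for sNPF staining.

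4. Take confocal stacks through the full depth of both clusters, keeping the settings constant. Exclude torn or obscured hemispheres before you look at their sNPF signal.

5. Identify the s-LNvs as the small ventral cells containing both PDF and Timeless, and the LNds as the dorsolateral Timeless-positive cluster without PDF. Score sNPF within each cell. Only about two of the six or so LNds should be positive.

6. Report the numbers of animals, hemispheres, identified cells and positive cells for each sex. Treat the animal as the independent unit when you later compare diets.

You can go ahead with the dissections on your present schedule.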